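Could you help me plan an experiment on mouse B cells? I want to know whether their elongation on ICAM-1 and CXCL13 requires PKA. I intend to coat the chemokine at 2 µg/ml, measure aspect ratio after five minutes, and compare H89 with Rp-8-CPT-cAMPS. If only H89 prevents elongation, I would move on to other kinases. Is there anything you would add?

Add a weaker coating, 0.5 µg/ml, before moving on. In CEM T cells, Rp-8-CPT-cAMPS spares PKA-dependent deformation at high CXCL12 yet partly inhibits it at roughly threefold less. That may not carry over to B cells, but start there.

Run vehicle and antagonist (200 µM, 30 minutes) on 0, 0.5 and 2 µg/ml CXCL13. Subtract each treatment's own unstimulated aspect ratio, since the drug may round resting cells. Check that vehicle cells still elongate clearly at 0.5 µg/ml. If the antagonist reduces that change, even partly, keep pursuing PKA.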